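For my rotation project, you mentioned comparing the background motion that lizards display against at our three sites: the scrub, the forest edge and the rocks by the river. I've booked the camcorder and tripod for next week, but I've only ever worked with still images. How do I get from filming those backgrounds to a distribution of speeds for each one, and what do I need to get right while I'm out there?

Use optical flow, which estimates how far each patch of the image moves between frames. Multiplying by frame rate and dividing by pixels per centimetre gives speed.

1. Film from where a watching lizard would be, facing a display perch, with the same distance and zoom throughout. Weight the tripod.
2. Use progressive recording at 50 or 60 fps, with a shutter near 1/500 s if light allows. Lock focus, exposure and white balance, and turn stabilisation off.
3. Film a ruler at the main vegetation's distance. If depth varies greatly, calibrate the field of view and use degrees per second.
4. Aim for two minutes at each of eight to ten perches per site. Log wind with an anemometer and rotate sites across days and times, since weather can swamp habitat differences.
5. Run the original files through Farneback optical flow in OpenCV. Mask sky and featureless areas, and analyse water separately because glints and lookalike ripples give unreliable speeds. If you get false jumps there, try Lucas-Kanade tracking with a large window (about 129 pixels) and a single pyramid level, which pools many ripples and keeps the search nearby. Check the tracks against the video, as this averages away fine motion.
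6. Make a normalised histogram for each clip, using identical bins, and average these by site. Compare medians and 95th percentiles, with perches as replicates.

Before you go, put a clip of a bush and one of a brick wall through the whole process. The wall shows how much apparent motion is just noise.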